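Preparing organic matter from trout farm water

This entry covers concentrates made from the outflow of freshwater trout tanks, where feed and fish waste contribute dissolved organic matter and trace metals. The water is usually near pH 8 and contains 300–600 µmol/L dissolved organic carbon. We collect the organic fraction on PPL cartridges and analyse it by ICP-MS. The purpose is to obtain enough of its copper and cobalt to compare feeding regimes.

Acidify the filtered outflow to pH 2 before extracting it. Untreated water seems the gentler choice, but its ligands are mostly ionised, and complexes that the cartridge fails to catch cannot be measured.

1. Filter the outflow and save subsamples for carbon and total dissolved metals, because recoveries depend on both.
2. Adjust with trace-metal-grade HCl and confirm pH 2 by measurement, since tank alkalinity varies. This step largely sets the yield. Protonated organic matter is held about four times better, and multiplying that gain by the fold change in metal per carbon gives the metal gain. Copper per carbon roughly halves, so copper doubles, while cobalt keeps pace with carbon.
3. Pass methanol and then 0.01 M HCl through the cartridge to wet it and match it to the sample.
4. Apply the water slowly, allowing a gram of sorbent for at most about 1 mmol of carbon, to limit breakthrough.
5. Wash out salts with two cartridge volumes of 0.01 M HCl, and remove water with nitrogen.
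6. Release the organic matter with at least 5 mL of methanol per gram. Weigh the eluate to establish its volume.
7. Dry an aliquot fully, since methanol disturbs the plasma. Redissolve it in 1 M nitric acid containing rhodium internal standard, sonicate for 10–15 minutes, and analyse.
8. Divide blank-corrected extracted metal by the dissolved metal applied to obtain recovery, which may be only a tenth or less. UV-digest water before measuring totals with chelating resin, which otherwise misses much of the cobalt.
9. Run replicates from one tank at natural pH and pH 2, comparing blank-corrected yields and metal/carbon ratios. The gains above are expectations for river water, and feed-derived material may differ.
10. Record values as metal extractable by PPL at pH 2, because the original complexes may have changed. Add a natural-pH extraction when intact complexes matter.

Do not expect a copper benefit in tanks at salinities of about 17 or higher.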